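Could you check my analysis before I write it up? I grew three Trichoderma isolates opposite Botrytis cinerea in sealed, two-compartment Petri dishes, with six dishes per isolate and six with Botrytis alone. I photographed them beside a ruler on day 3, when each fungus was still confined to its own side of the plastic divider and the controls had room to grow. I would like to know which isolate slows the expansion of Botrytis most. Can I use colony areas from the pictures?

Use the colony areas from your photographs. Pictures fall short when you want to know how much Trichoderma has grown into another colony, because it can travel beneath that colony or thicken without covering more ground. That question needs a whole-colony harvest and a count of Trichoderma DNA copies by qPCR. Your fungi stayed on opposite sides of a divider, so there is no invading growth to overlook, and the expansion you care about is visible.

Set the scale from the ruler and trace each Botrytis margin with the treatment labels hidden. For each dish, calculate percent inhibition as 100 × (C − T)/C, where C is the mean control area and T is the area in that dish.

Run a one-way ANOVA on the areas, with dishes as replicates, and check that the groups have roughly similar scatter. Follow it with Tukey comparisons and report the confidence intervals. Describe the outcome as inhibition of colony expansion without contact, since these dishes do not test parasitism or protection of fruit.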